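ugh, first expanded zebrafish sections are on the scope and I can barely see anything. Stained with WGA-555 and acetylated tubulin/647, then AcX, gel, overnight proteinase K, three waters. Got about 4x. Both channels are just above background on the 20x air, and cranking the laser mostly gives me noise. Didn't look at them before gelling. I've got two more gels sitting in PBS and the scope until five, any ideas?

Image one of the PBS gels as it is. At roughly 2x, its label is about eight times more concentrated. Add DAPI (1 µg/mL, 15 minutes) to find the section, put it tissue side down, and use a higher-NA water objective if possible, with 2x2 binning or a wider pinhole.

The 647 is probably lost if it's Alexa 647 or Cy5, which polymerization largely destroys. The 555 is your better bet, though lysine-poor WGA can anchor badly with AcX and wash out. Meanwhile, try the other gel in WGA at 10 to 20 µg/mL for an hour or two, then wash in PBS. Some glycans may have survived digestion, though tubulin epitopes probably haven't.

If both stay dim, check a stained, ungelled section before five to separate weak staining from processing loss. Next time, use Alexa 488 or CF633 for tubulin and image before gelling. Use biotinylated WGA, then acrylamide-modified streptavidin before gelling to hold its pattern, and a biotin-coupled dye after digestion. WGA loss varies between labs, so compare with WGA-555 alongside.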